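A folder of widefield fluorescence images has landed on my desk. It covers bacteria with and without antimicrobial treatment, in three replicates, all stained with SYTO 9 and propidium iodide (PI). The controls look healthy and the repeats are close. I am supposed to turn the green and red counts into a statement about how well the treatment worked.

What does green actually tell me? SYTO 9 has a second binding site around the cell's periphery, where PI leaves it in place. A damaged cell whose nucleic acids appear to be gone would take up no red and keep a green rim. At this resolution I would call it alive, and I would repeat that mistake in every replicate. Healthy controls won't expose something the treatment causes.

For now, then, I can write that survival among imaged cells is no higher than the green fraction and damage no lower than the red. A large red fraction would still show substantial activity.

For a firmer number I need to see inside the green cells. I'll book structured illumination time for treated, untreated and killed samples and score the channels individually. My intact fraction will be solid green, PI-free cells divided by the sum of those cells, red-interior cells and hollow rims. Viability will need colony counts too.

That session will also test whether rims occur here, since labs have had mixed results. While there, I'll watch for red shells on green cells, because much extracellular staining would undo both of my limits.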